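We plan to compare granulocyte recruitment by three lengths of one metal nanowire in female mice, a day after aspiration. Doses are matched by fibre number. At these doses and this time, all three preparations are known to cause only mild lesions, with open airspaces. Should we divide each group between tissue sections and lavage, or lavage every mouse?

**Model answer.** Washing cells out samples only what comes free. Such a step misleads when a substantial share stays behind, especially if that share differs between groups. Certain immune protein complexes, for instance, precipitate on ice for unknown reasons, so keeping only the liquid loses nearly all of them.

With long mineral fibres, lavage can understate inflammation enough to reverse a ranking, possibly because congested tissue retains cells. Those comparisons need sections of unlavaged lungs as well.

That concern, however, requires substantial lesions. These are lengths of one material with mild lesions and open airspaces, conditions in which the limited evidence has lavage and histology agreeing. Lavage every mouse, including vehicle controls, three times with 0.8 mL of cold saline. Multiply total cells by the granulocyte fraction, and compare the groups as usual.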